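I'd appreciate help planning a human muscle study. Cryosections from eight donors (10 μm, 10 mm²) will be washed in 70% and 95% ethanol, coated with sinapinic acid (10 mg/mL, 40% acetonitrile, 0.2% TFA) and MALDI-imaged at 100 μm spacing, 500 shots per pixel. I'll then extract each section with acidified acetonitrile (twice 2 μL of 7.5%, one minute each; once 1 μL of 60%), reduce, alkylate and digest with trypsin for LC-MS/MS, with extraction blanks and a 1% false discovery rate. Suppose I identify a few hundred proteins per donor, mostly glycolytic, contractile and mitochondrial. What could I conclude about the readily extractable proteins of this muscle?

Let's start with how much material we have. A section of 10 mm² by 10 µm is about 0.1 mg of muscle, containing roughly 20 µg of protein. Recovering even a few percent gives us enough for sensitive LC-MS/MS, so a few hundred identifications is a sensible yield.

Could imaging have destroyed or trapped enough protein to change the picture? We fire 500 shots at each of about a thousand pixels, but sinapinic acid absorbs most of the energy, and ablation mainly consumes the matrix layer, leaving most of the underlying tissue. Protein drawn into the remaining crystals can be recovered as they dissolve, particularly in the 60% acetonitrile step. To change the main categories, the losses would have to be both severe and selective for whole protein classes. Modest losses that cost us some marginal identifications are much more likely.

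Next we consider what the washes and extraction select. Ethanol removes lipids, salts and some small soluble species while precipitating most proteins in place. Brief acidified acetonitrile extraction then favours small, soluble and abundant proteins over membrane proteins and the intact myofibrillar framework. That would seriously distort a total proteome, but your question concerns the extractable fraction, so it mainly defines what we mean by extractable. The blanks cover contamination from reagents and handling.

We can conclude that the proteins readily recovered from these washed, imaged sections are mostly glycolytic, contractile and mitochondrial, as expected from the abundant machinery of skeletal muscle. Those recurring across the eight donors form a credible core list and a useful set of candidates for the imaging peaks. We shouldn't read identification counts as abundances or missing proteins as absent from the muscle, and assigning a particular image peak needs further evidence, because digestion loses the intact mass. For the descriptive question you are asking, the plan is sound.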